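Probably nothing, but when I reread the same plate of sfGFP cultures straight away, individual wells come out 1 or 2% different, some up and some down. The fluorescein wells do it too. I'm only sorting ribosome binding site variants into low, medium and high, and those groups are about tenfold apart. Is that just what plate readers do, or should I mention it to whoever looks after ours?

Yes, that's just what plate readers do, and there's no need to report it. A scatter of 1 or 2% in both directions is normal read noise from the lamp and detector, and seeing it in fluorescein too shows that it comes from the measurement rather than your cells.

With groups about tenfold apart, it won't affect your sorting, and differences between replicate cultures will usually be larger anyway. One read per plate is enough. Keep the gain the same across plates, with your brightest variant comfortably below saturation, and carry on.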